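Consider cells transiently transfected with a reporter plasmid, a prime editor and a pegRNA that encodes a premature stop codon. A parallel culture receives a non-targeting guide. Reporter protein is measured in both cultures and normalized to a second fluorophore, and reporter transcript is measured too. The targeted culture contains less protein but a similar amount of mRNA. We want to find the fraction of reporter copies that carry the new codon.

Let N be the normalized non-targeting signal, P the prime-edited signal and e the edited fraction. If edited copies give no signal and all others behave normally, then P = N(1 − e), so e = 1 − P/N.

The trouble is that unedited copies need not behave normally. A targeted nickase can lower their protein output by some fraction b. This can happen without a fall in mRNA, by an unknown mechanism, so similar transcript levels do not make b zero. Nor can normalizing for delivery be assumed to cancel it. If the two effects multiply, then

P = N(1 − b)(1 − e).

Total loss is therefore

1 − P/N = e + b(1 − e).

The second term is the overestimate. With purely hypothetical values of e = 0.10 and b = 0.15, the loss would be 23.5%, more than twice the editing.

One equation cannot fix two unknowns, so we need a condition that keeps the targeting but cannot write the edit. Cas9 H840A nickase lacking reverse transcriptase, given the same pegRNA, provides it. If its background equals the editor's, its signal is K = N(1 − b). It follows that

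b = 1 − K/N, and e ≈ 1 − P/K.

This estimate rests on unvalidated assumptions, so e must still be measured directly.

1. Transfect the three groups in matched replicates. Because b has no universal value, give every pegRNA its own nickase control, including any second nicking guide, and remeasure for each reporter and cell type.
2. Harvest protein and DNA in parallel at about 48 hours, or 72 hours for a genomic target.
3. Deep-sequence the amplicon. Take e as reads with exactly the intended edit over all aligned reads, and count indels separately.
4. Calculate total loss, background and 1 − P/K. Compare the last with sequencing across replicates, and report the sequenced value if they differ.

Given only N and P, we can state a protein reduction, adding that editing is unmeasured and probably lower.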